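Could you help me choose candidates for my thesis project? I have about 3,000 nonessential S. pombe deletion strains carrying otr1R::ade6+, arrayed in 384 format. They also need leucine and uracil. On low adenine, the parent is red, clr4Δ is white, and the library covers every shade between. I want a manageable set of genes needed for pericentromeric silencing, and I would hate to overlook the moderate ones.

Let growth without adenine choose your candidates. Pin the array in quadruplicate on PMG with leucine and uracil, and make a second copy with adenine added so that you can recognise unhealthy strains. Put the parent, clr4Δ and the mild mutant sir2Δ on both. Read them at about day five at 32°C, adjusting until sir2Δ is clearly ahead of the parent.

Give a 1 for strong growth, a 2 for intermediate growth, a 3 for a slight gain and a 4 for parental growth. Keep all the 1s and 2s, even red ones, and add nothing merely for being pink.

Your moderate mutants are the reason for doing this. Colour would serve equally well for the strongest defects, but the pink class tends to be large and about fourfold poorer in known silencing genes than growth class 2. This has not been widely tested, so tally known genes by class and make sure your cutoff captures mild ones.

Then check deletions by PCR, including known genes you missed, and look for at least a doubling of native centromeric RNA. Retest negatives with ura4+ at the same site.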